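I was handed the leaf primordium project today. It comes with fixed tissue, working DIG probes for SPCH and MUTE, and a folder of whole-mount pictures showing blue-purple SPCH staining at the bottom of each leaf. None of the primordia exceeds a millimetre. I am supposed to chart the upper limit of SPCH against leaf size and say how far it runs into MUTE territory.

My first thought was to measure the pictures. But an upper limit depends on the last few expressing cells, and solitary cells are just what a phosphatase stain can fail to show. If any lie above the dark zone, I would cut SPCH short and underestimate the shared territory.

So I need tyramide fluorescence and confocal time. I can still probe the genes separately, since I am changing methods for sensitivity.

Once the stringency washes are done, I'll quench with peroxide and block. Then I'll use mouse anti-DIG, a peroxidase anti-mouse secondary and Alexa Fluor 488 tyramide, washing in between. I must allow two days for ClearSee with 1% Calcofluor White so that I can see cell outlines.

Above all, I have to scan right to the apex, including everything that looked empty before. I'll count epidermal cells with grouped dots, provided my sense samples have none, and chart their fractional distance along the leaf against leaf length. The old folder can serve as an overview.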